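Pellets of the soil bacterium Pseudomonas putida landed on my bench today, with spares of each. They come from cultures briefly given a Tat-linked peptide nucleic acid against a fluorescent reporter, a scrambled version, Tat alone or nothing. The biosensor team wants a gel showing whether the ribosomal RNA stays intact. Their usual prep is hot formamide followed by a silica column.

Could the prep itself mimic damage? In Salmonella exposed to Tat-PNA, formamide extraction displaces both large rRNA bands even after purification, whereas lysozyme extraction leaves them in place. I cannot assume that carries over to P. putida, but a normal lane from free Tat, or from another carrier's conjugate, would not exclude it. The test has to use cells that received each whole conjugate. I will open matched pellets with formamide or with lysozyme (0.5 mg/mL, 5 minutes, room temperature) and purify them identically. If targeting and scrambled bands depart from untreated ones only with formamide, I will blame extraction.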